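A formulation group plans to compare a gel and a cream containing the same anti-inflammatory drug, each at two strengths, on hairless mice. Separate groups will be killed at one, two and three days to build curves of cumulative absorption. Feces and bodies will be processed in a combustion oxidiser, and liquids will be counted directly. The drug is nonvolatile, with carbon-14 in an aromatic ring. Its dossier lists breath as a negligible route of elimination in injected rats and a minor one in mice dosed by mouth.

Question 1. The oxidiser recovers nearly all the carbon-14 in a sample. Why might the curves still be too low, despite the dossier?

Answer. Carbon that a living mouse exhales never reaches the oxidiser, although it was absorbed. Mice can convert a nonvolatile, ring-labelled drug to CO₂ when rats scarcely do, and the oral mouse value is no ceiling for skin exposure. At a low dermal dose, the omission can be on the order of a quarter of absorbed label. It need not be equal across strengths or formulations.

Question 2. How should the group collect and calculate its results?

Answer. It should trap breath from every group, particularly at the lower strength. Each mouse needs a guard over the dose site and its own sealed, flow-through glass chamber separating urine from feces. Air leaves through two isopropanol traps and then two 1 N sodium hydroxide traps, kept on ice. These are changed at 4, 8, 12 and 24 hours, then daily, and counted separately. Changes become more frequent if a second trap shows breakthrough.

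Each time point is the sum of cumulative CO₂, exhaled volatiles, urine, feces and cage rinse, plus gut contents, tissues and remaining carcass. Washed treated skin is shown separately as potentially absorbable. Recovery should reach 90–110%, with any shortfall weighed against absorption. The group should also test evaporation in a dosed chamber without a mouse, identify CO₂ by barium carbonate precipitation, and ask whether radiochemical impurities could explain the trapped percentage.

Question 3. Could the group skip the traps and scale up its results instead?

Answer. No. Evidence for the size of the loss is sparse and variable, its cause is unsettled, and unrecovered label is not necessarily CO₂. Untrapped sums are lower bounds unless recovery is essentially complete. Dropping the traps requires a three-day pilot under matching conditions that shows negligible exhalation.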